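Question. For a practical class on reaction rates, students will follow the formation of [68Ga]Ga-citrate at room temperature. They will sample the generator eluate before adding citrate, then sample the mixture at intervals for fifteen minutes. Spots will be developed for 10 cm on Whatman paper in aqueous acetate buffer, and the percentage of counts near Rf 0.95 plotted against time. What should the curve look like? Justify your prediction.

Model answer. The experiment equates one location with one compound, in a mixture that may contain several related forms. Whenever another form occupies that location, the signal has a false floor and changes appear compressed. Blots for the protein RUFY1 illustrate this: one antibody also detects a different protein at the size of RUFY1's short form, so that band remains when RUFY1 is depleted.

Here the floor would come from starting material. Ideally the curve rises from zero, but free gallium can separate on paper in acetate into a peak near Rf 0.2 and another, probably an acetate complex, at the product's 0.95. The curve may therefore start above zero and overstate conversion wherever free gallium remains. The excess equals the percentage still free multiplied by the fraction that migrates. That fraction cannot be predicted, and laboratories do not all find the same behaviour.

The citrate-free sample provides the check, since fast counts there cannot be product. The instructor should run it beforehand on both paper and iTLC-SG, in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL. Provided that iTLC-SG holds all the eluate near 0.1 and carries product to about 0.9, the class should use it and plot the corrected percentage of counts above Rf 0.5.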